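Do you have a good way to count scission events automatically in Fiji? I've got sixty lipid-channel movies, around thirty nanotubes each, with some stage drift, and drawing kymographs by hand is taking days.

Yes, I'd use a batch macro that corrects drift, finds each tube once and makes the kymographs for you, then scores cuts as persistent dark gaps. Tune it on two or three movies you've already counted.

Register with Correct 3D Drift, which also handles 2D movies, or StackReg in Translation mode, and crop the empty edges. Average the first five frames before any cutting, run Ridge Detection (Biomedgroup update site), and send the lines to the ROI Manager. Delete crossing or bundled tubes. If detection is messy, drawing the lines once per movie is still quick.

Have the macro loop over tubes and frames, calling getProfile() with a line width of three to five pixels. Stack the profiles into kymographs, subtract background, correct bleaching and divide each position by its starting intensity. As a starting rule, call a cut when at least three adjacent pixels fall below 20% for three frames. Constrictions also dim the tube, so require the gap to reach background or widen as the ends retract.

Threshold each kymograph and run Analyze Particles with bounding rectangles recorded. With time running downward, the top of each dark region gives the cut time. Neighboring gaps can merge, so time to first cut and fraction of tubes cut are your most reliable outputs. Save tube length and starting brightness too, and keep uncut tubes in the results for survival curves.

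Check against your hand counts and a protein-free movie if you have one, then freeze the settings and run the folder through Process > Batch > Macro. Reject frames where all tubes dim together, which usually means lost focus.

If tubes wobble off their lines, take the maximum across a wider strip. If scoring remains unreliable, montage the automatic kymographs and click each cut with the multi-point tool, which should take only minutes per movie.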